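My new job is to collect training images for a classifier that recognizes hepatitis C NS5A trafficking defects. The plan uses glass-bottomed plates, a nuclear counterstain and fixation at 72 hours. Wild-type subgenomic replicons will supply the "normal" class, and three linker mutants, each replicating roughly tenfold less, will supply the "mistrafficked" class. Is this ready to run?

Every example in one class is also a poor performer. When the property of interest always travels with general feebleness, nothing in the comparison says which produced the appearance. My classifier could learn dim staining and sparse puncta, then announce a trafficking defect in any replicon that struggles.

Could I even things out with plasmids? That might corrupt the labels in another way, because certain NS5A mutants bunch up under T7 expression and look ordinary in replicons. Accounts also differ on whether S225A keeps its clustering when made from a plasmid. Any such label, normal or abnormal, would need confirming in replicating cells.

The plate isn't ready until it includes unrelated mutants that struggle just as much. I'll add two from domain II, plus polymerase-dead wells for background. At fixation I'll check for matching viral protein and matching luciferase, normalized to four hours. Since labs don't all see the same thing, I'll measure punctum-to-nucleus distances in randomly picked positive cells before assigning labels. A linker mutant gets called "mistrafficked" only if it shifts while those matched mutants stay like wild type.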